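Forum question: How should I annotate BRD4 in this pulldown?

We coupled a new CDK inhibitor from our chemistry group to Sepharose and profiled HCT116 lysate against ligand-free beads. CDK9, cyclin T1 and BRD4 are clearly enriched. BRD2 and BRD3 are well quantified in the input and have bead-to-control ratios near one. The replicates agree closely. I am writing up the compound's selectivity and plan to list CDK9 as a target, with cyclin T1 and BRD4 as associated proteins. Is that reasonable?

Best answer: The usual approach is to explain a non-kinase through its known kinase partner, and its flaw is that it can miss inhibitors binding bromodomains directly. That concern arises when BRD2, BRD3 and BRD4 are enriched together, as happens with VI16743 and other chemically diverse ligands, or when the ligand already has such a record. Those proteins then count as putative direct binders pending competition, even with CDK9 present and no obvious acetyl-lysine mimic.

Your data show a different pattern. BRD2 and BRD3 were available in the lysate and readily measured, yet the beads did not enrich them. You recovered only the member with the C-terminal motif that recruits CDK9-cyclin T, and you recovered that complex with it. Indirect capture is a good explanation here.

Go ahead with your table. List CDK9 as a target, and annotate cyclin T1 and BRD4 as probable CDK9 partners. If you later want experimental support for that annotation, titrate a different, selective CDK9 inhibitor into the lysate. A partner's displacement curve should follow that of the kinase.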